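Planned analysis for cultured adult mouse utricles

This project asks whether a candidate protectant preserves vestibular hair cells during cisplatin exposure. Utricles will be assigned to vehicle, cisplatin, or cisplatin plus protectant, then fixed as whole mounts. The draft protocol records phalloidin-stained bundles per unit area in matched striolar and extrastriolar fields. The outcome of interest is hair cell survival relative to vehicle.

**Rationale.** Bundle density may misrepresent survival. In neonatal cochlear cultures, cisplatin can leave several percent of hair cells as bundles without bodies, whereas gentamicin does so rarely enough that surface counts can serve. The frequency of this decapitation is not established in adult tissue. If many utricular cells instead shed their bundles and live, surface counts could even underestimate survival.

**Scoring.** Every group will receive phalloidin and myosin VIIa staining. Scorers will trace each bundle through successive confocal sections and accept it as an intact cell only on finding its own labeled body. Neither a cuticular plate nor overlap in a projection will qualify. Orphaned bundles and bundleless bodies will each be reported separately.

**Primary endpoint.** Within each region, we will divide mean treated intact density by mean vehicle intact density and multiply by 100. This describes structure at fixation and does not establish function.

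**Bias check.** Beginning with a pilot, we will measure d, the proportion of bundles without bodies, per group. Bundle-based survival multiplied by (1 − treated d) / (1 − vehicle d) gives intact survival.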